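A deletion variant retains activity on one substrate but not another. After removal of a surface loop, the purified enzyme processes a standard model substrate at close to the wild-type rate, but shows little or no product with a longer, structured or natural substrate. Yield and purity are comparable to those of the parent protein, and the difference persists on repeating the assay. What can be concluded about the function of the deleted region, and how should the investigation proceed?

The loop is dispensable for basic catalysis on the model substrate, but its removal impairs something the larger substrate requires. The likeliest role is binding outside the active site. Alternatives are opening or positioning a structured substrate, or maintaining processivity. Direct contact is not yet proven, since deletion can also displace neighbouring elements. Nor is the loop's body necessarily responsible, since losing one substrate-contacting residue at its edge might matter mainly on difficult substrates.

I would proceed in this order:

- Titrate both substrates against both enzymes in the same buffer, measuring initial rates. Saturating model substrate can conceal a general defect, as can a rate limited by product release.
- Measure binding of the larger substrate under conditions that prevent turnover. Weaker binding, with activity rescued at high concentration, supports a docking role. Normal binding with slow single-turnover reaction at saturation points to positioning or a later step.
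- Vary length and structure separately. Rescue by loosening the structure suggests an opening role, while accumulating intermediates suggest lost processivity, which a substrate trap can test.
- Compare the deletion with a neutral linker of the original length and with an interior deletion that spares the edges. Linker rescue implicates geometry. If only the interior deletion works, test suspect edge residues by single add-back and by alanine substitution in the intact protein. If both fail, substitute conserved, basic or aromatic loop residues.

Check melting temperature and size exclusion alongside, because good yield does not establish normal assembly. If the mechanism remains unclear, crosslinking or hydrogen exchange with bound substrate can test for contact. Report undetectable activity as an upper limit.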